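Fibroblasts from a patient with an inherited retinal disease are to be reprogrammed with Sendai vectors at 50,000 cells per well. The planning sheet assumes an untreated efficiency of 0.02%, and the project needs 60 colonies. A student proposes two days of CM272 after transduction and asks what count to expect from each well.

Each counted colony descends from a cell that both sustained its supply of reprogramming factors and converted in response. Thus, colonies per well = cells seeded × P(supply sustained) × P(conversion given supply).

CM272 improves the last term by helping the factors engage chromatin. Lentiviral expression is unchanged by the drug, so there the benefit appears in full, at around threefold. It is tempting to predict 50,000 × 0.0002 × 3 = 30 colonies here.

With Sendai, though, the middle term depends on ongoing RNA replication. CM272 provokes an interferon-type antiviral response, which may drive that term to nothing. Since the drug cannot convert cells without factors, the whole product can be zero, however many wells are summed.

The student should therefore credit treated wells with no colonies and seed 60 / 10 = 6 untreated wells, plus a margin. Using CM272 productively means changing to episomal plasmids or, if integration is tolerable, lentivirus.

The failure has little replication behind it, and this mechanism is a hypothesis. Comparing early vector RNA and viability in a few drug and vehicle wells would probe the middle term.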